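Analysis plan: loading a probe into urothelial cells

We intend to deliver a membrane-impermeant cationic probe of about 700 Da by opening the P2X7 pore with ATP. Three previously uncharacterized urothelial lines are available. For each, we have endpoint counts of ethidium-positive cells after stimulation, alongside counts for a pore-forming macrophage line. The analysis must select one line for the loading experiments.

**Primary step.** Before ranking the lines, we will measure TO-PRO-3 uptake alongside ethidium uptake. A line can equal the macrophages in ethidium-positive fraction while shutting out larger cations, so the existing counts could select cells that never load.

**Acquisition.** Each line, including the macrophages, will receive each dye in separate wells with vehicle, ATP, or ATP plus a selective P2X7 antagonist. Frames will be collected every few seconds for 20 minutes or more, at 37°C and stable pH.

**Scoring.** Attached cells will count as positive above that dye's vehicle mean plus three standard deviations. We will tabulate positive fractions and onset times, because endpoints hide delayed entry.

**Selection.** Lines qualify when both dyes enter and the antagonist suppresses uptake. Those admitting only ethidium will be retested with longer or stronger stimulation before rejection. Any run in which the macrophages exclude TO-PRO-3 is invalid.

**Limits.** Evidence for such dye disagreement comes from one epithelial line. The dyes also differ in charge and give no exact size cutoff, so we will verify entry of the probe itself.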